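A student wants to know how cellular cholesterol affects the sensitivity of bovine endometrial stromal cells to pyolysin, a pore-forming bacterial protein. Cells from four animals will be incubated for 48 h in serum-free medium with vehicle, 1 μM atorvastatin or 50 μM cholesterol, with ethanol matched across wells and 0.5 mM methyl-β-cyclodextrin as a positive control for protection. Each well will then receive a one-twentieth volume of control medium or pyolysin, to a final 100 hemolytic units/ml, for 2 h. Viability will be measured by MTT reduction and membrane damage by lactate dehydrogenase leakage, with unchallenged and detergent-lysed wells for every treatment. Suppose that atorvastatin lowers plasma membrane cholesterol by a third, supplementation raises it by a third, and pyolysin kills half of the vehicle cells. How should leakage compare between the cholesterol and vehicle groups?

Let's start with what the cells alone would do. Pyolysin binds accessible membrane cholesterol, so a third more should increase pore formation, and with half the vehicle cells surviving we have room to see extra leakage. Now suppose we get the opposite, although cyclodextrin protects, unchallenged wells are healthy and detergent releases plenty of enzyme. Which step have those controls missed?

We add pyolysin in a one-twentieth volume, with no wash or medium change. It therefore meets the treatment medium before it meets a cell. Could the additives intercept it? Atorvastatin at 1 μM has no evident reason to bind it, and ethanol is matched. Cholesterol, however, is its receptor. At 50 μM in serum-free medium, it is far above its aqueous solubility and forms aggregates and microcrystals. Such cholesterol binds and inactivates this family of proteins.

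Would enough remain after 48 h? We supplied 50 nmol per ml, while a typical monolayer holds very roughly a few nmol per ml of medium, so raising its content by a third consumes little. Pyolysin is probably present at roughly nanomolar levels. Even allowing for losses to plastic and cholesterol buried within aggregates, we should have a large excess of decoy. None of our controls would reveal it, since unchallenged and detergent wells don't depend on active pyolysin, and cyclodextrin is expected to protect anyway.

So we should expect less leakage in the cholesterol group than with vehicle, possibly near unchallenged levels, with higher MTT reduction. That would reflect neutralization in the medium, even though the cells themselves may be more sensitive. We should wash all wells and challenge in fresh, supplement-free medium, where we would expect loaded cells to leak more than vehicle cells. Mixing pyolysin with spent cholesterol medium and testing it on untreated cells or red cells would check the neutralization directly.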